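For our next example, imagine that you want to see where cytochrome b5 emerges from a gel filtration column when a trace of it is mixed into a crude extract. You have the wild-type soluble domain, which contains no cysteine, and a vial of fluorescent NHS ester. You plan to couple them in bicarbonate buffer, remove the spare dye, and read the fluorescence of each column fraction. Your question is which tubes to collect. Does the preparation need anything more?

The peak you will see comes from dye that has formed amide bonds with lysines and the amino terminus. Different molecules carry it in different places, and they all contribute light as they leave the column.

Now, when would such a mixture worry us? It would if we had aimed a maleimide at one engineered cysteine and meant to interpret its position. That cysteine can be tied up in a disulfide dimer, even after TCEP, while an overnight reaction decorates the amino groups. You get a bright protein with dye in unintended places. That job calls for DTT, desalting, a check for monomer and a peptide map.

Look at what we have here, though. With no cysteine, there is no disulfide to reduce. Labeling several amino groups is precisely what we bought the NHS ester for, and knowing which ones reacted would not help us choose a tube. So skip the reduction and the mapping. Label lightly, remove the free dye, run the column, and collect the fluorescent protein peak.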